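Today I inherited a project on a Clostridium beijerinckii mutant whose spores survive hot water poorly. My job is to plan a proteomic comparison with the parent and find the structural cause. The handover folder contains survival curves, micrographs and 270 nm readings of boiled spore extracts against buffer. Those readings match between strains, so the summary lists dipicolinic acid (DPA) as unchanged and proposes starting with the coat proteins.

The whole proteomics plan depends on DPA having been excluded, yet poor wet-heat survival is just what I would expect from its absence. The folder only shows that both extracts absorb equally. A mutant lacking DPA can release enough other material, even unheated, to match the parent. I could spend months on the coat for nothing.

So my first experiment is to give every spore batch its own unboiled partner. I need about three separately grown batches of each strain, with spores counted, because OD600 may mislead if refractility differs. Each batch provides two tubes containing about 2 × 10^7 spores in 1 ml. I boil one for an hour, keep the second at 37°C for that hour, and collect both supernatants by centrifugation. I then tabulate the two A270 values and their difference. Strong absorbance with little gain from boiling would undermine the handover summary.

Next comes terbium, which tells me whether the absorbing material is DPA. I combine 10 µl of supernatant with 115 µl of Tris-buffered saline, in wells with and without 800 µM terbium chloride. Fifteen minutes later, I read emission at 545 nm with excitation at 270 nm. My standards use the same phosphate-free buffer. Staying in the linear range, I calculate DPA per spore as (boiled − unboiled concentration) × extract volume / spores in the tube. This result overrules absorbance as long as a DPA spike is recovered. Plenty of DPA in the unboiled tube would point toward leaky or prematurely germinating spores.

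If DPA is absent, I will sporulate the mutant with 100 µg/ml DPA. Rescue would implicate synthesis, while failure would only hint at uptake. If DPA is normal, the proteomics goes ahead. That remains quite possible, since the frequency of this background outside Clostridium difficile is unknown.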